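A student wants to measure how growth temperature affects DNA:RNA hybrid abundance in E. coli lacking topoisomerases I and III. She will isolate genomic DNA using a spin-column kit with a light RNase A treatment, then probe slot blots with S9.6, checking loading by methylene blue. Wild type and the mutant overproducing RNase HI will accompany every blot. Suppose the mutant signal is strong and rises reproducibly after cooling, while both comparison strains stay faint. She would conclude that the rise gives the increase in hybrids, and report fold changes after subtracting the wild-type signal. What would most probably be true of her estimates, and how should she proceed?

The faint comparison strains argue against antibody sticking to ordinary DNA, and methylene blue should catch gross loading differences. That leaves the question of what else reaches the membrane from the mutant.

The column can retain RNA, so much depends on the RNase A. A light treatment clears single-stranded RNA but tends to spare double-stranded RNA, especially when salt is present. S9.6 also binds that duplex, and an amount too small to change the methylene blue stain could matter. RNase A can attack hybrids at low salt too, so simply adding more would risk losing the real signal.

Would the strains expose this? Wild type would if the contaminant were constant. But losing both topoisomerases disturbs supercoiling and transcription, which could increase overlapping sense and antisense RNA, particularly after cooling. Overproducing RNase HI looks more decisive, yet it acts in living cells, where it relieves the mutant's wider defects. It could therefore lower double-stranded RNA indirectly. Both strains could stay faint even if much of the mutant signal were RNA alone.

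Hybrids probably do rise in the cold, but I think there is a substantial risk that her numbers combine them with double-stranded RNA. That would overstate their abundance and could shift the fold change either way. Subtracting wild type cannot remove a background specific to the mutant.

She should keep the design but digest every preparation with RNase III, under conditions that spare a synthetic hybrid while removing an RNA duplex. She should then split each sample for RNase H or mock digestion before blotting. The fold changes to report are those in the signal that survives RNase III and is removed by RNase H, measured within the blot's linear range.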